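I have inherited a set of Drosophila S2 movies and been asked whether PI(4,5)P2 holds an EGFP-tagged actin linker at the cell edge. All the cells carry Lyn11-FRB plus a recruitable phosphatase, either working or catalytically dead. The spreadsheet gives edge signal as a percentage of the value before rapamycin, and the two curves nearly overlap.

What I lack is a cell without the anchor. Lyn11-FRB might have displaced some linker before filming began. Both groups would share that loss, and percentages would erase it. I don't know that this happens in fly cells, as the evidence is narrow, so I will measure it.

I'll image linker alone, linker plus anchor, and the full system at matched expression, DNA load and timing, keeping lipid probes elsewhere. From mean membrane (M) and cytosolic (C) brightness, I'll compare unscaled L = 100 × M/(M + C). Separate free EGFP cells will show what no binding looks like. If the anchor pushes L toward that value, I'll reduce it, then check for restored localization and working lipid depletion.

The overlapping curves also need an anchor-free test: about 14 hours of constitutive 5-phosphatase IV, against inactive enzyme and linker alone. A PI(4,5)P2 probe should detach while a phosphatidylserine probe remains. Linker loss confined to active enzyme would support dependence, though possibly an indirect one.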